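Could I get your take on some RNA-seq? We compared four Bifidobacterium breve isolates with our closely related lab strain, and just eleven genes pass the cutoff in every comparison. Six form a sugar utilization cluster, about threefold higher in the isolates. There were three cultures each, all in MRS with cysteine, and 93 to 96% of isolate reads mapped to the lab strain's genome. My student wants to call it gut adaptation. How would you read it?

My first reading is that your lab strain has turned this cluster down. All four comparisons share that strain, so one change in it, perhaps acquired during passage in glucose-rich MRS, would appear as a consistent difference in every isolate. The six genes may also be one operon, making this a single regulatory event. Mapping bias is unlikely, since it would tend to lower the isolates' counts.

Plot normalized counts for all five strains and compare the isolates with each other. Then inspect the cluster's promoter and regulator in your current lab stock for a mutation or insertion sequence, alongside the isolates and public B. breve genomes. If the lab strain alone carries a change, you have a good candidate. Check harvest density and pH too, because differences in growth phase or glucose depletion can easily shift sugar genes threefold.

If those all match, compare restriction-modification genes in assemblies of all five strains. A lab strain chosen for easy transformation may lack a system its relatives carry, and the missing methylation can alter transcription from an identical promoter. This is a longer shot, so pursue it only if that system's recognition motif lies just upstream of the cluster or its regulator.

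The most useful experiment is RT-qPCR and growth curves on glucose versus the cluster's predicted substrate, each at 0.5 to 1% in MRS made without sugar. Include an early stock of the lab strain and a couple of independent strains.

For now, your student can write that the cluster is expressed less in the lab strain than in four isolates in MRS. Gut adaptation would need evidence of a fitness benefit there, especially as the lab strain probably came from a gut too.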